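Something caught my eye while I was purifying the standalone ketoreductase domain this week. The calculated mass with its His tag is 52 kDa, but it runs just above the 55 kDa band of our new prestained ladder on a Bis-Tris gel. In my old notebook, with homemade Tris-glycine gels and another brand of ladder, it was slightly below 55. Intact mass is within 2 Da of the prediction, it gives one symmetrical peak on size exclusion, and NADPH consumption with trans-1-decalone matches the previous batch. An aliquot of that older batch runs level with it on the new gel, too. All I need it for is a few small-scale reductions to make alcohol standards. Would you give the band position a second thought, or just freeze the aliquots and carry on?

Freeze the aliquots and carry on. Prestained markers give only approximate sizes, and their migration changes with brand and buffer system, so a shift of a few kDa is unremarkable. The older batch running level with the new one shows that the difference comes from the gel and ladder, while the intact mass and activity confirm that you have the right, working protein.

Snap-freeze single-use portions in your usual buffer with about 10% glycerol and store them at −80 °C. Note the ladder and gel type beside the image so the band doesn't puzzle the next person.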